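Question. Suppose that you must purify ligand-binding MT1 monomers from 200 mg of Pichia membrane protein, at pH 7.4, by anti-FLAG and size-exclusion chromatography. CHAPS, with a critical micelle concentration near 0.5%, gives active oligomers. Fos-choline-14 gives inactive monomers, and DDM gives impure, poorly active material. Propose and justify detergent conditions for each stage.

Model answer. Two agents have complementary faults, so they can be combined, but the protective one carries its fault into the mixture. A detergent that spares activity while leaving large particles is probably dissolving the membrane incompletely, and an excess of it can preserve those particles too.

CHAPS is that agent here. Using it at 0.5–1%, in four- to fivefold excess, yields oligomers or aggregates and sacrifices the required monomers.

Its critical micelle concentration sets no minimum, because Fos-choline-14 supplies micelles, and it is an empirical fact that 0.1% CHAPS preserves MT1 binding. Extract with 0.25% Fos-choline-14 and 0.1% CHAPS, in the presence of ligand and cholesteryl hemisuccinate. Run both columns in 0.1% of each detergent, so that Fos-choline-14 always at least equals CHAPS by weight, and measure binding in the monomer fractions.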